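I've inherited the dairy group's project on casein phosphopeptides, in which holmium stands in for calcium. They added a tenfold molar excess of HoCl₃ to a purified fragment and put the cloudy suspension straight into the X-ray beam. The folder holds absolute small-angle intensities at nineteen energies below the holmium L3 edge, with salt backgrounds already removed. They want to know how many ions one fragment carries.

Background removal only handles the surrounding solution. Any HoCl₃ concentrated inside the particles still resonates, and a uniform sphere would award it to the fragment, perhaps inflating binding tenfold.

I need spheres containing fragment·Hoₓ, separate HoCl₃ and water, with independent solute densities and volume fractions. I'll fit the nonresonant, cross and resonant terms together, writing holmium density as x·n_complex + n_salt, and hand over only x.

That split isn't unique, and I can't assume it holds for casein, so I'll check washed pellets by ICP-OES and ultraviolet absorbance.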